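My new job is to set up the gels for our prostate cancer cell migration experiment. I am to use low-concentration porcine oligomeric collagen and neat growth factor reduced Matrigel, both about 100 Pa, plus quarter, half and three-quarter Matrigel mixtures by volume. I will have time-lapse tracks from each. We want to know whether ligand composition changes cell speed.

I have stiffness values for only two of five conditions, and I can't fill in the rest by averaging. With these materials, the half and three-quarter mixtures are softer than collagen alone. I could easily mistake a response to softness for a response to ligands. The quarter mixture shows no clear drop, but the evidence is slim, so I'll measure that too.

Rheometer time comes first, then. I'll reserve one Matrigel lot and write down our acceptable difference beforehand, since "not significant" won't prove a match. I need G′ for all five gels in triplicate, with 50:50 first among the blends. Each gets 30 minutes on the plate at 37 °C, our gelling temperature, and a reading at 1 Hz and 1% strain.

I'll also work out final concentrations and look at the fibrils by confocal reflection. If a mixture is too soft, I'll try stronger stock to keep its collagen level unchanged. That might not close the gap, so I'll remeasure. Any gel still outside our limit gets reported with stiffness as a confound.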